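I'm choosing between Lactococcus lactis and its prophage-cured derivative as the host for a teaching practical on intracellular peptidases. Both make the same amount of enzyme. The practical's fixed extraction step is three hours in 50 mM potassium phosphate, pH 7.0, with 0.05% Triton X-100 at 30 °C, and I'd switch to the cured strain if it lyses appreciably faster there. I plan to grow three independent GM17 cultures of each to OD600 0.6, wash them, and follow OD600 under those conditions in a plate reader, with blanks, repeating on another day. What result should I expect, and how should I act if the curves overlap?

Your cells will lyse in this buffer mainly through their own peptidoglycan hydrolases, particularly AcmA, which both strains should retain. Prophages can add an endolysin, but that needs induction and new protein synthesis, and washed cells without nutrients have little capacity for either. Any spontaneous induction during growth would tend to favour lysis of the parent. Curing could alter the wall indirectly, but there is no strong reason to expect it to speed lysis.

Triton does more than release protein: it disrupts the membrane and promotes autolysis, so it could mask a difference that would appear in plain buffer. That would matter if you were studying prophage biology, but your practical contains the same Triton, and a difference that disappears in it is of no use to you. The phosphate and temperature likewise match the conditions you care about. Detergent also changes the meniscus in the wells, but equally for both strains, and your blanks cover its background signal.

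Permeabilised cells can remain turbid, so OD600 is not an exact measure of peptidase release. However, your criterion is faster lysis, the strains contain equal enzyme, and both receive the same detergent, so turbidity is a reasonable basis for choosing. Settling could blur a small difference, but is unlikely to conceal one large enough to matter in a class. Three independent cultures of each, repeated on another day, should be adequate to see an effect of that size.

I would expect similar declines in both strains, judged relative to starting OD, although their absolute rate is strain dependent. Run the comparison as planned. If the curves overlap on both days, keep the parent and consider the choice settled, since the risk that you have missed a useful advantage in the cured strain is small.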